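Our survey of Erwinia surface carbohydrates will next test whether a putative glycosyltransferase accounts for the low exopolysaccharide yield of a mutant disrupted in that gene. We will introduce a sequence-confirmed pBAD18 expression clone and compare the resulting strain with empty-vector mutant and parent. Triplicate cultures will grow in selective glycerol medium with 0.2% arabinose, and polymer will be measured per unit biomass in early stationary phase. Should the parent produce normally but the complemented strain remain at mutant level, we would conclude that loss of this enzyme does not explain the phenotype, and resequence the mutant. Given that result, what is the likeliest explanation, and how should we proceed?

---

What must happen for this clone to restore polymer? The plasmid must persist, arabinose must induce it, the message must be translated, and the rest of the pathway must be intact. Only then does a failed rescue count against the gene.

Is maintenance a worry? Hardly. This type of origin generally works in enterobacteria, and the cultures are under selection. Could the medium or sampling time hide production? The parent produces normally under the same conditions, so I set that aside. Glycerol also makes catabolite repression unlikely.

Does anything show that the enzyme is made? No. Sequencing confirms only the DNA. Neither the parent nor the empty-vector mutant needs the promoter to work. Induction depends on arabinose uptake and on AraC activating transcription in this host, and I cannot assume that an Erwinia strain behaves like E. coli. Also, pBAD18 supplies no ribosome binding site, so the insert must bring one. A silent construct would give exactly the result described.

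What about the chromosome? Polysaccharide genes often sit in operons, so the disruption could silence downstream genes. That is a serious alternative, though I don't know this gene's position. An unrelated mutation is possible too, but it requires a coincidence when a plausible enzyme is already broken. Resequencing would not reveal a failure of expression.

Is silence the likely failure, though? An expression clone should include a ribosome binding site, which the existing sequence will show. With many copies, glycerol and 0.2% arabinose, the conditions favour abundant enzyme. So could there be too much?

The design alone cannot say whether that would hurt. It has been found experimentally that it can. Inducing a glycosyltransferase from pBAD18 can hold exopolysaccharide at mutant level, even when uninduced leakage restores it fully. That rests on narrow evidence, and other genes may need induction, but these conditions fit it closely.

Would a strong constitutive promoter settle things? No, it could reproduce the excess. A blot would then show plenty of protein without rescue, making the wrong conclusion more convincing.

I think the likeliest explanation is that the gene is responsible and induction masks its rescue. Postpone resequencing. From starters without arabinose, grow parent and mutant, each with empty vector or clone, in the glycerol medium with no arabinose and with 0.2%, adding trial doses of 0.0002%, 0.002% and 0.02%. Harvest each at its own early stationary phase, since induction may delay growth.

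Reproducible rescue without inducer is complementation. Reduced yield in the induced parent carrying the clone would show that overexpression itself causes the defect.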